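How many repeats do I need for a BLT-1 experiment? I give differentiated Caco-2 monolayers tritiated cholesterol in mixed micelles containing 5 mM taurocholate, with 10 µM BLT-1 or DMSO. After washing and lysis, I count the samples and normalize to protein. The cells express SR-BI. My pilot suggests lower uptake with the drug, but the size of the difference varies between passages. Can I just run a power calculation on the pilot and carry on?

Yes, an ordinary power calculation is the right next step.

The time to hold off is when the tracer is 22-NBD-cholesterol. In this micelle system, its signal stays near the vehicle value under BLT-1, while uptake of 21-methylpyrenyl-cholesterol drops by well over half. Changing the probe then matters more than adding repeats. You are using radiolabelled cholesterol, which depends on its carrier, so that concern does not apply.

1. Treat each independent passage as one replicate, and average the technical wells within each treatment.

2. For each pilot passage, subtract uptake with BLT-1 from uptake with DMSO. Calculate the standard deviation, s, of these differences.

3. Choose the smallest difference, d, that you care about, in the same units. Use the pilot to judge whether it is realistic.

4. For 80% power in a two-sided paired test at the 5% level, start with n ≈ 8 × (s/d)² + 2 passages and round up. Confirm this in power software. Small pilots estimate variance poorly, so try a larger s as well.

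5. Run both treatments on every plate, matching DMSO, micelle batch, monolayer age and incubation time. Randomize their positions.

6. Keep washing, lysis, counting and protein measurement as they were in the pilot, and confirm that the treated monolayers remain healthy.

7. Complete the planned number of passages, apply a paired t-test, and report the mean reduction with its confidence interval. Call it BLT-1-sensitive uptake. SR-BI knockdown would strengthen the attribution to the receptor.

You do not need to add NBD as a passive control. It would require separate validation, since its uptake can decline with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages. Experience with that probe differs among labs, so check it in your own cells if you ever switch to fluorescence. For now, go ahead with your design.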